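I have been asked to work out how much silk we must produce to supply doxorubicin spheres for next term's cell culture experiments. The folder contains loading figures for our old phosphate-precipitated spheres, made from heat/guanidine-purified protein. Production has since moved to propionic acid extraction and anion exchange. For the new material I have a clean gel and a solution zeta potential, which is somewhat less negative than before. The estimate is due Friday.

The new route skips guanidine, and its only charge reading comes from dissolved protein. I can't budget from that. Once assembled, this silk could be twice as negative and carry enough extra drug to cut our requirement by over a third, though that expectation is shaky.

I'll make spheres from both stocks, read their zeta potentials, and measure overnight loading as concentration lost × volume / sphere mass. Drug needed divided by loading gives the sphere mass required. If we later reprocess through guanidine to recover small, smooth particles, I must measure everything again.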